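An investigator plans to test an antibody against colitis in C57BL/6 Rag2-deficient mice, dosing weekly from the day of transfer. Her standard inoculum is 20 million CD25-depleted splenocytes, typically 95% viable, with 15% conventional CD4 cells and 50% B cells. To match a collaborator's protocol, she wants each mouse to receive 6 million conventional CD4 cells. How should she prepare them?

The target concerns one component of a mixture. Reaching it by taking more of the whole brings all the companions along, and companions that have little effect at one population size may redirect the outcome at another. Such plans should be worked out in cells per animal.

Simple scaling would call for 40 million splenocytes. These contain 6 million conventional CD4 cells, 20 million B cells, and some Foxp3+ cells that lack CD25 and so evade depletion. Compare the known requirements for rebuilding regulation in this model: about 6 million conventional cells, B cells (10 million suffice), and residual Foxp3+ cells (about 1% of CD4 cells suffices). Her standard inoculum falls short on the first, while the doubled one can meet all three. Untreated controls would probably stay well, making the antibody impossible to assess.

Because doubling the whole mixture can prevent colitis, she should reach her target by purifying CD4+CD25− cells, which cause disease at 6–10 million, or by removing B cells as well as CD25+ cells. She should verify the product by staining for CD4, CD25, Foxp3 and a B cell marker. Before committing antibody, she should run a few recipients beside her standard inoculum and confirm colitis in sections taken around day 28.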